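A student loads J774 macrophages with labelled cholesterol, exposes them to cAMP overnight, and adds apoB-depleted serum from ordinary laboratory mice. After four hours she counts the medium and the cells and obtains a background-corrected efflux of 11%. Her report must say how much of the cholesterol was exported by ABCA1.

Question 1. What should she predict?

Answer. She should predict about 1 percentage point, or roughly a tenth of her reading, with 0-2 points plausible. Most of the label reaches mature HDL by other routes. Borrowing the larger share familiar from human serum could exaggerate ABCA1's role severalfold. Support for this prediction is limited, so she should measure the value herself.

Question 2. How can she measure it, and how precisely?

Answer. She runs each serum with and without cAMP pretreatment, in triplicate or more, corrects each set for its own serum-free blank, and subtracts untreated from treated efflux. She reports both totals and the difference, even if it is negative. From the two standard deviations and well counts, its standard error is sqrt(s1²/n1 + s2²/n2). Three wells per condition with deviations of 0.5 give about 0.4 points, so extra wells may be needed.

Question 3. Would almost identical totals mean that the cAMP had failed?

Answer. They would not show that, because a tiny gap is normal for mouse serum. She should judge induction with lipid-free apoA-I, to which treated cells should release several times more cholesterol than untreated cells.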